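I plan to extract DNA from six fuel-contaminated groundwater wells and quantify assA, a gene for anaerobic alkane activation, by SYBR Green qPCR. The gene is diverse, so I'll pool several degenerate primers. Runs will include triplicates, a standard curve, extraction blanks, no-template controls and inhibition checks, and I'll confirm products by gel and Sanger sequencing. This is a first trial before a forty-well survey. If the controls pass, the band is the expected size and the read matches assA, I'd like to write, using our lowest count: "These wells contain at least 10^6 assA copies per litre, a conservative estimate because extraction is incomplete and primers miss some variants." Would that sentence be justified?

"At least" requires that nothing pushes my count upwards by more than the losses pull it down. Incomplete extraction and missed variants do both lower it. Clean blanks would exclude reagent contamination, and the inhibition checks cover an error that would mostly lower it anyway.

SYBR Green, however, reports any double-stranded DNA. Pooling degenerate primers broadens my coverage, but it also multiplies the sequences that can prime on each other or on unrelated DNA. Clean no-template controls argue against dimers, but they contain no community DNA, so they cannot test mispriming in a groundwater extract. That background could greatly outnumber assA and may include related glycyl radical enzyme genes.

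Do the gel and sequence close that gap? A band of the right size shows that a plausible product accumulated, but many different side products could carry considerable fluorescence while forming only a faint smear. A matching Sanger read identifies the dominant readable sequence, and says nothing about material outside the band if I excise it. Together they establish that assA is present, without measuring its share of the fluorescence at the threshold cycle.

The pool also affects calibration. Each variant is served by a different subset of primers, with different concentrations and binding strengths. If my standard amplifies less readily than the dominant variants in the wells, I will overestimate them, however straight the standard curve is. Triplicates would simply repeat either bias.

I therefore have unmeasured errors in both directions, and no basis for assuming that the downward ones win. Taking the lowest well does not help with a bias shared by all six, and a bound set at that count leaves no margin.

I'll drop "at least" and "conservative" and write: "assA was detected, with SYBR qPCR estimates of about 10^6 copies per litre or higher; these may be lowered by incomplete recovery or raised by non-specific amplification and calibration bias." Before the forty-well survey, I'll deep-sequence a few whole, unexcised reactions to estimate how much of the product is really assA.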